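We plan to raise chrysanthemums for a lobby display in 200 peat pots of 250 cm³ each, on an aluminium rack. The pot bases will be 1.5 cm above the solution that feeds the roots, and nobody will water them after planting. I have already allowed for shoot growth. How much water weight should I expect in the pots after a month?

Your load is an absorbent material that will be tied to a reservoir by many fine strands. Once wet, such strands can stick together and draw liquid up between them, replacing what evaporates.

The roots can do this for your peat, so an estimate based on a month of drying could leave out tens of kilograms.

As few as three clinging roots can keep a pot at more than 70% water by volume over that distance. That means upwards of 175 g per pot, or 35 kg if all of them connect. Before roots cross, a pot may hold under 75 g, and those that never form bundles may stay light, so expect an uneven load. Design for 50 kg of water, the ceiling set by pot volume. For the actual figure, count bundled, separately rooted and unconnected pots in place after establishment, and oven-dry a few of each.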